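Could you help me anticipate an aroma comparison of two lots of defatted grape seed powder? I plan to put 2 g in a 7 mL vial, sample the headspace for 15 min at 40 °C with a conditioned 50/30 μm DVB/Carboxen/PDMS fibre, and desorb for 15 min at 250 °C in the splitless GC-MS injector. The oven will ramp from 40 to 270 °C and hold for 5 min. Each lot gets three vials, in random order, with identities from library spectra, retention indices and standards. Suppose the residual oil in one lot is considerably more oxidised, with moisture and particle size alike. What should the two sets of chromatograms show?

A DVB/Carboxen/PDMS fibre collects a broad range of volatiles, in amounts that depend on their release from the powder and their affinity for the coating. With mass, moisture, particle size and sampling matched, a compound's peak area is a fair relative measure between lots. Residual grape seed oil is rich in linoleic acid, whose hydroperoxides break down into volatiles that this fibre collects well.

The more oxidised lot should therefore show a clearly larger hexanal peak, along with more pentanal, (E)-2-heptenal, (E)-2-octenal, 1-octen-3-ol and 2-pentylfuran. Hexanoic acid should rise if oxidation is advanced. The 2,4-decadienals may also increase, though they give modest peaks at 40 °C. Expect many of the same compounds at lower levels in the fresher lot, while grape- or fermentation-derived volatiles need not follow the trend.

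Could fibre background or carryover imitate this? Bleed from the fibre, septum and column consists mainly of siloxanes, easily recognised by ions such as m/z 73, 207 and 281. Fifteen minutes at 250 °C should leave very little of these oxidation products on a conditioned fibre, and random order keeps any traces from systematically favouring one lot. Neither would create a large, consistent difference across this family of compounds.

You should see two broadly similar sets of peaks, with the oxidation markers higher in all three vials of the oxidised lot, consistent with a greener, fattier, more rancid aroma.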